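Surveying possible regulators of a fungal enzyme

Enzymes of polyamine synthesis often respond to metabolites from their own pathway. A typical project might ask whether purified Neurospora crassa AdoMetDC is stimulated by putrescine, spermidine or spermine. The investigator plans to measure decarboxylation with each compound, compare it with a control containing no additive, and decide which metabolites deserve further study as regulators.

Test each metabolite after both a short and a long incubation with the enzyme before calling it inactive. The precedent is purified Trypanosoma brucei AdoMetDC, whose activity with putrescine reportedly becomes maximal after 2 h at 37°C, while activity without putrescine is unaffected. The fungal protein may have no such requirement. If it does, however, a survey read immediately after mixing could undervalue or overlook a real activator.

First, choose a buffer in which the fungal enzyme is active and a protein concentration that gives linear rates. Adjust the metabolite stocks to the assay pH.

Second, prepare a sample for each metabolite and a matching control. For putrescine, 4 mM can be borrowed from the trypanosome procedure as a starting point. Try several concentrations of the other compounds.

Third, withdraw portions after a brief warm-up and after 2 h. Use 37°C if the protein tolerates it, and otherwise its normal assay temperature. Controls must receive exactly the same treatment.

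Fourth, start each portion with substrate at one concentration well below Km and measure over a short interval. An activator that mainly lowers Km can go unnoticed when substrate is saturating.

Fifth, compare the early and late controls. A decline makes any additive that merely protects the protein resemble an activator, so reduce the incubation until the control is stable. An increase shared by control and treated samples is no evidence of regulation.

Finally, compare early and late rates for each metabolite. Where they match, the long incubation can be abandoned. Where the late rate is higher, keep the incubation for both sample and control, and add time points to locate the plateau. Quote each ratio with the conditions that produced it.

Carry forward those metabolites that raise activity above a stable control incubated for the same length of time.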